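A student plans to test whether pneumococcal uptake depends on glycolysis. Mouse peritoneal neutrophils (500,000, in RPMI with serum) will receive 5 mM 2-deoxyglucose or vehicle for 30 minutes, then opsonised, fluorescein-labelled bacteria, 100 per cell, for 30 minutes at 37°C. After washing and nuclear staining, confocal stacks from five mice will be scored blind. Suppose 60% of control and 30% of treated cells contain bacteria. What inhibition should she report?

A neutrophil makes most of its ATP by glycolysis. During the first 30 minutes it takes up 2-deoxyglucose and phosphorylates it, trapping a product that slows this pathway. Ordinary RPMI contains about 11 mM competing glucose, so the cell probably experiences a partial energy shortage. When bacteria arrive, its receptors can still bind them, but it has less ATP for the actin remodelling needed to engulf them.

Could the treated cell simply be dead? To explain the result, about half the otherwise competent cells would have to die within an hour and remain among those scored. That is unlikely with partial glycolytic inhibition in medium containing glucose and serum, since neutrophil apoptosis generally takes hours. The nuclear stain would also reveal widespread condensation, and a viability dye on a parallel sample would provide simple confirmation.

At 100 bacteria per cell, the neutrophil may also carry surface-bound organisms through the washes. Confocal stacks allow most of these to be distinguished from ingested ones, provided the cell outline is visible, for example by transmitted light. Any remaining misclassification would tend to add positives to both groups and understate the inhibition, so it is an unlikely source of the difference.

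She should report 50% inhibition of the proportion of neutrophils containing bacteria, calculated as (60 − 30)/60, alongside the absolute fall of 30 percentage points. This supports a contribution of glycolysis to pneumococcal uptake. The remaining uptake need not be independent of glycolysis, because the block is probably incomplete.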